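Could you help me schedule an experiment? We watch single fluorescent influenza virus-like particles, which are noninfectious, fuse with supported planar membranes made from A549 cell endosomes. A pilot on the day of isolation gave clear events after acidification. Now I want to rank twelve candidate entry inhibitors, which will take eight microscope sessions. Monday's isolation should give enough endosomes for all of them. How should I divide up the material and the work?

Keep Monday's endosomes at 4 °C and book all eight sessions within two weeks. Tell whoever runs the isolation not to freeze them. Aliquots stored at −80 °C can form malformed membranes that dock particles normally but no longer support fusion, which looks just like a potent inhibitor. A control can reveal that damage but cannot rescue the batch.

On Monday, confirm that the membrane looks smooth and record fusion efficiency as fused particles divided by docked particles. For each later session, make new membranes from the refrigerated stock and repeat both checks with vehicle alone.

Rank compounds by inhibition = 1 − (treated efficiency / control efficiency), always using that day's control. Plan for fusion to fall by about a quarter over two weeks, so comparisons with Monday would flatter the compounds tested last. A loss of that size calls for about one-third more docked particles.

This advice rests on limited evidence with Lassa pseudovirions, so let your own controls show how the stock holds up for influenza particles. Isolate again if the decline is much steeper.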